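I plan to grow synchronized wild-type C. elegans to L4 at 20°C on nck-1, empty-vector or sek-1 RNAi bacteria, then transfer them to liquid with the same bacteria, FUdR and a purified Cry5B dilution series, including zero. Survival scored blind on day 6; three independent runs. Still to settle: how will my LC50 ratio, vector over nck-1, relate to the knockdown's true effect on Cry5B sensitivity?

Your ratio will track the knockdown's effect provided nothing else shifts one curve relative to the other, so I'd consider two possibilities.

FUdR can alter stress resistance, and it could conceivably interact with nck-1 knockdown. However, every group receives it from L4, after most somatic divisions have finished, so its general effects should largely be shared. To mislead you, it would need to change toxin sensitivity substantially and selectively in nck-1 worms, and nothing here points to that. Your zero-toxin wells will reveal any lethality from the combination itself, though they cannot strictly exclude a toxin-dependent interaction. FUdR also prevents internal hatching, which would otherwise be a more likely source of misleading deaths.

Cry5B also suppresses feeding, which could reduce further dsRNA intake. But knockdown is established before exposure, the RNAi bacteria remain available, and silencing in worms generally persists for days. I wouldn't expect enough recovery to erase a real difference, and a clear shift with sek-1 will show that the assay can detect RNAi-induced sensitization.

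Your vector-over-nck-1 LC50 ratio should therefore be a fair estimate of the knockdown's effect on day-6 sensitivity under these conditions, with no obvious bias to correct. A ratio above one means sensitization, so a value of three means that a third as much toxin kills half the worms. Make sure the doses bracket both midpoints and zero-toxin survival stays high. Because RNAi is partial, the ratio may understate the effect of losing nck-1 completely.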